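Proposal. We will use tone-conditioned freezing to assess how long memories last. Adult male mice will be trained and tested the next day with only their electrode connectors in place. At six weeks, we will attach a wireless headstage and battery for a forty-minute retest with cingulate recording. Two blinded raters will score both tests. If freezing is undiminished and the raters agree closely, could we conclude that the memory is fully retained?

Review. Between the two tests, the animal acquires a load, and the evidence of memory is that it stays still. Anything that adds a similar-looking inactivity can make up for a declining response. Agreement between raters offers no protection, because both may consistently misread the same thing.

Here the addition would be rest. Even adult males can lean a wireless headstage on the floor or wall, nose down or head tilted, probably because it burdens them. This could raise only the six-week score, by an unknown amount, and make a fading memory appear intact.

The conclusion would therefore not follow. Nor could you repair it by reviewing posture afterward, since a propped mouse may also be truly freezing. Pilot the retest first in habituated, unconditioned mice, filming forty minutes from the side with and without the headstage. Lighten or support it until there is no propping and immobility stays within daily variation. In the experiment, use the same hardware at both tests and confirm that immobility rises from a low baseline with the tone. If ambiguous postures persist, measure retention in a separate, device-free cohort on the same schedule, and report only tone-aligned neural activity from the recorded mice.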